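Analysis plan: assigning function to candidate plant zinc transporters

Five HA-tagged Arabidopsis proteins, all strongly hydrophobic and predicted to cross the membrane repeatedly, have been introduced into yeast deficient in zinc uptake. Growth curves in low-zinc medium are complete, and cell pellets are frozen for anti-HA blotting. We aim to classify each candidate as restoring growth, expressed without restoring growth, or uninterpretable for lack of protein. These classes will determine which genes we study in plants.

A very hydrophobic protein can vanish from a blot after just 37°C in Laemmli buffer, even while other multipass proteins remain visible. Warmed samples alone could therefore misclassify a candidate.

For the initial blot, we will halve each unwarmed extract, incubate the halves for about 45 minutes at room temperature and 37°C respectively, and load them equally beside matching untagged controls. A specific band in either will count as expression. Because support for this effect is limited, temperature will be judged per candidate. Nothing will be classed as lacking protein without a long exposure of its room-temperature lane.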